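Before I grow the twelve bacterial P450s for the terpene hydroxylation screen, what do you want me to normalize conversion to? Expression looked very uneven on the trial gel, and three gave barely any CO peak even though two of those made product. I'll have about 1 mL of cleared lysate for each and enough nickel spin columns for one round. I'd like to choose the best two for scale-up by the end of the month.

Normalize to P450 measured by CO difference, as nmol product per nmol P450 per minute. Also record product per mL of culture, since scale-up depends on expression too. Don't divide by the three barely detectable peaks, which would create false winners.

1. Use about 200 µL of each lysate for CO spectra, with 91 mM⁻¹ cm⁻¹ for A450 minus A490. For the weak three, add substrate and fresh dithionite and follow for 15 minutes, since they may just reduce slowly. If they stay weak, rank them per mL of culture.

2. Use about 300 µL for duplicate reactions at two time points, with the same excess of redox partners and conversion below about 20%. Include empty vector lysate to check that the product from those two weak enzymes is really P450 dependent. Seal the vials and quantify product against an internal standard, because terpene evaporation looks like conversion.

3. Freeze the remainder with glycerol, and save the columns for the best four or five, including any active ones with weak peaks. Desalt to remove imidazole, then retest at matched P450, around 0.5 µM.

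Choose the two giving the most of your desired isomer per mL of culture, using purified turnover to break ties. Regrow both at 50 mL to confirm before scaling up.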